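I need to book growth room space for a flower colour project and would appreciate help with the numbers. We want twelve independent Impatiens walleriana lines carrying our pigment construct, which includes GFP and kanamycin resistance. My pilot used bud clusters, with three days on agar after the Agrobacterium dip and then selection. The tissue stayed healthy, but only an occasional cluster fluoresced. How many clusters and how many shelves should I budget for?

Most people would divide twelve by the pilot's success rate and scale up. That would commit you to far too much tissue, because three days of co-culture barely transforms these clusters. Six or seven days can bring expression to roughly 30%.

Redo the pilot before booking. After inoculation, remove the suspension and set ten clusters per 100 mm dish on filter paper holding about 40 µL of inoculation medium, without agar. Leave them six days in darkness at 24°C, watching for desiccation and overgrowth. So little moisture can curb the bacteria for ten days. The timing is not widely verified, so include three-, five-, seven- and nine-day plates for your cultivar.

Select with 50 mg/L kanamycin and 250 mg/L carbenicillin, allow five to eight weeks for shoots, then elongate them and root at 35 mg/L kanamycin.

Let p be the fraction of inoculated clusters yielding a uniformly fluorescent plant with confirmed integration. Budget 12/p clusters plus a margin, and calculate shelves from that. Substituting the fluorescent fraction for p would leave you short.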